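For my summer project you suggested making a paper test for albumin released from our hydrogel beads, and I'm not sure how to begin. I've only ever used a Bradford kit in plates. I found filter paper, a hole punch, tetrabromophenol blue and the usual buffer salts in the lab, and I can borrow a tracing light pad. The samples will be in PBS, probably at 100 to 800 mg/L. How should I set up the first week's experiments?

Aim for one repeatable BSA standard curve in PBS by Friday. The dye turns from yellow towards blue when it binds albumin, but also when the pH rises, so it needs a strong acidic buffer to overpower the PBS.

On day one, make 250 mM citrate at pH 3.0 and 5 mM dye in ethanol. Punch 6 mm discs, lay them on plastic, add 3 µL of citrate and dry, then add 3 µL of dye and dry again. Store them dark and dry, and handle them with tweezers.

On day two, add 5 µL of 0, 100, 200, 400, 600, 800 and 1000 mg/L BSA in triplicate. Photograph at five and fifteen minutes on the light pad, under a box, with exposure and white balance locked. Pick one time and keep it consistent, because paper transmits less light as it dries. Measure each whole disc's red channel in ImageJ and plot log10(blank/sample) against concentration.

On day three, compare citrate at pH 3, 4 and 5, each at 250 and 500 mM. On paper, pH 4 can give a steeper curve than the usual pH 3, but may need the stronger buffer to hold against PBS. Excess buffer can flatten the response, so choose whichever best separates 100 mg/L from the blank and stays linear to 800. A green blank is fine, but a blue one with little response needs more buffer or a lower pH.

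Spend the last two days repeating the curve with fresh discs and checking real samples against Bradford. Include liquid from albumin-free beads, with and without added BSA, since some polymers interfere. Expect 100 mg/L to be faint, and use Bradford for anything weaker.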